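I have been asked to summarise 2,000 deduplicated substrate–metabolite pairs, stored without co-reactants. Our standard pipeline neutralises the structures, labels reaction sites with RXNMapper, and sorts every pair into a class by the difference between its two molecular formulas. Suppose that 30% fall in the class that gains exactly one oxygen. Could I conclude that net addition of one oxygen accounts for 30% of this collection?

Repeated records might inflate a class, but these have already been removed.

I do notice that a mapper is being given products with atoms it cannot trace. In that position RXNMapper can treat an existing carbonyl oxygen as the new hydroxyl, which is probably why its site labels are less often exact than those from maximum common substructure alignment. Some of our labels may well be wrong in that way.

To mislead me, though, the error must reach the number I report. Mapping decides which atom corresponds to which, while my classes depend only on how many of each element are present. No reassignment changes a formula, so every mapper would give the same count.

The conclusion would hold. I will run the pipeline unchanged and report the fraction of pairs gaining one oxygen.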